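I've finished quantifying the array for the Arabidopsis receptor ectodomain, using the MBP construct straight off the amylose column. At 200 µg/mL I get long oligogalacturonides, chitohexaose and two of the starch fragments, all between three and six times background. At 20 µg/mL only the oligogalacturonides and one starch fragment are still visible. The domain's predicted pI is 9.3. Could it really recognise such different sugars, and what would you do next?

It could, but I doubt you have three real specificities. My best bet is that MBP accounts for the starch fragments, charge contributes to the oligogalacturonide signal, and chitohexaose is weak background binding at high concentration.

The oligogalacturonides are the lead worth pursuing, because they survive dilution. However, a domain with a pI of 9.3 will be positively charged in your buffer and may bind any long polyanion. Genuine pectin recognition is also partly electrostatic, so salt sensitivity alone won't settle this. Look first at your existing data for heparin, alginate or other long acidic glycans. If they are present and blank, that is encouraging.

Next, run the protein over size exclusion and take the monomer peak. MBP can keep misfolded ectodomains in solution as sticky aggregates, and amylose purification won't remove them. Repeat the array at 5, 20 and 100 µg/mL with 150 mM NaCl, using 10 mM maltotriose during binding and detection and 1 mM in the washes, alongside equimolar MBP alone to check the block. You can't rely on maltose carried over from elution, since even 10 mM can leave MBP on longer starch fragments. Maltotriose binds the tag more tightly. I would expect the starch signals to go, and probably chitohexaose too once aggregates are removed.

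Then compete the binding with free long oligogalacturonides, comparing them with alginate fragments of similar length at 0.01 to 1 mg/mL. Much stronger inhibition by oligogalacturonides supports specificity, while equal inhibition suggests charge. Also compare 0.5 mM calcium with none, since some pectin binders prefer calcium-bridged chains. Confirm whatever survives by MST or ITC with the tag removed, including chitohexaose if it persists or this is a LysM protein.

If most of the protein elutes in the void volume, switch to secreted expression in insect cells before using more slides, as many plant ectodomains need disulfides and glycosylation to fold.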